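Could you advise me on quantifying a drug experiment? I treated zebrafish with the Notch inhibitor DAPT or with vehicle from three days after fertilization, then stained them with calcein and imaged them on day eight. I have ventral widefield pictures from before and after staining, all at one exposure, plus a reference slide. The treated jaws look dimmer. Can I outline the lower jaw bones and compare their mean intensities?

Calcein images of a zebrafish jaw can contain signal from skin as well as bone, because the dead caps of breeding tubercles absorb the dye. Inhibiting Notch during development reduces tubercles, so in older fish it could dim the jaw without changing the bone. However, tubercles appear at about four weeks, and yours were imaged on day eight. Neither group has any, so your outlines will do.

Code the files to hide the treatment, and trace the same bones using the same landmarks in every larva. Check for saturated pixels and choose a nearby background patch away from dye in the gut. For each image, subtract the background mean from the bone mean and divide by the reference slide mean. Then take the value after staining minus the value before it.

Compare this uptake between treatments, allowing for larvae that shared a dish or clutch. Report body length and jaw size too, since delayed development also delays ossification. You can read a consistent reduction as less calcein uptake by the jaw bones.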